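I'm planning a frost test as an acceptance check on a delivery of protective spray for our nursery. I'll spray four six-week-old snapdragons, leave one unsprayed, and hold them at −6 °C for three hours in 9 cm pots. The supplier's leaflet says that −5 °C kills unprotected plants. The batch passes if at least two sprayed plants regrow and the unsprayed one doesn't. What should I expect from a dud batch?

Best answer: Look at what your pass mark takes for granted. It treats the outcome without the product as settled, and a test with a built-in premise will return an answer even when the premise is false, by pushing the error into the thing being measured. People who probe arteries run into this. Their model presumes a surface coat, so it reports a coat length even at spots with no detectable coat.

Your premise is the leaflet's killing temperature, and you could measure protection where there is none. I don't know how hardy your snapdragons are, but suppose that half survive unaided. The control then dies half the time, and at least two sprayed plants live 69% of the time. Plain water would pass about one test in three.

Ask how many plants are behind that leaflet. It could be one, and a slightly colder repeat of a supposedly fatal frost may leave plenty alive. Meanwhile, don't accept a batch on a few survivors and one dead control. Budget for unsprayed survivors, randomise equal groups into the same run, and pass the batch only if it beats the controls on Fisher's exact test. Six per group catches only huge effects, while about 26 gives you 80% power for 90% survival against 50%.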